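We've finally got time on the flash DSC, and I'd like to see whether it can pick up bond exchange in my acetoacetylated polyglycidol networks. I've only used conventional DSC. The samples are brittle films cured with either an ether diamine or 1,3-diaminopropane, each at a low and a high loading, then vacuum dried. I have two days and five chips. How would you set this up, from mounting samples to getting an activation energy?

Exchange can appear as a second endotherm above Tg after slow cooling. Confirm that assignment by rheometer stress relaxation.

- Allow one chip per formulation and one spare, and condition and correct each.
- Position a flake roughly 10 µm thick with a hair, then soften it briefly for contact.
- Dry under nitrogen until Tg stabilises, since tiny samples regain moisture quickly.
- On day one, cool from well above Tg at 0.1 K/s, reheating at 50 to 1,000 K/s. If needed, cool as slowly as 0.005 K/s overnight.
- For each peak, plot ln(β/T²) against 1/T, with β the heating rate and T in kelvin. The slope is −Ea/R. Expect a much lower Ea for exchange than for the glass transition.

Start with the ether diamine. A large diaminopropane excess can lower Tg and remove the second peak, probably by forming cyclic aminals instead of crosslinks, so check IR for returning ester near 1740 cm⁻¹.

Spend day two on repeats and annealing. Recheck your first scan regularly, because amine loss could masquerade as a loading effect.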